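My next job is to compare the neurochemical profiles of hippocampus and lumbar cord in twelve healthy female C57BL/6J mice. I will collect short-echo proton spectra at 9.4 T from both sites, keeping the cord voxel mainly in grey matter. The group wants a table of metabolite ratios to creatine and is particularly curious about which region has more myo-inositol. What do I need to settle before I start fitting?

The natural first move is to run our brain basis set, which lacks glycine, on both regions. That is fine for hippocampus, where myo-inositol exceeds glycine and adding glycine does not improve the fit. In lumbar cord, though, fitted glycine relative to creatine is around four times the brain value, and its singlet overlaps myo-inositol at 3.56 ppm. I could mistake a regional difference in glycine for one in myo-inositol.

So the cord basis needs both compounds, which does improve the fit there. I will acquire at an echo time of 14 ms, since myo-inositol is unreliable in cord at 30 ms. I will fit from 0.2 to 4.2 ppm, drop estimates with a fit standard deviation above 15%, and count the losses by region. Those settings work, though others might do equally well.

Then I will compare residuals with and without glycine and check the correlation between the two estimates, because a flat residual cannot prove separation. If they are reliable and separable, I will tabulate them individually. If not, I will compare their sum in both regions.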